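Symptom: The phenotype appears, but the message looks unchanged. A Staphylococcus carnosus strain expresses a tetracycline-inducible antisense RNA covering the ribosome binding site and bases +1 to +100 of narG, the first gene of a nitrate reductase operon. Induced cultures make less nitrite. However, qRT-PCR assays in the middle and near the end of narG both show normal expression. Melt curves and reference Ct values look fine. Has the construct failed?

Possible cause: Both assays lie downstream of the paired site. A message can be cut there while the remainder persists, so two downstream assays can agree and still miss strong knockdown.

Main fix: Make your primary amplicon cross the edge of the targeted region. Counting from the start codon, place the forward primer around +10 to +30 and the reverse around +160 to +200. Only RNA that is continuous across most of the paired site will yield product. Do not put both primers inside the region, where they would also amplify the antisense and its plasmid. Neither carries the outside primer's site.

Repeat the measurement as follows.

1. Harvest induced and uninduced cultures early and late, since antisense levels and knockdown can fade.
2. Treat the RNA with DNase and make one random-primed cDNA preparation per sample.
3. Run the new pair alongside an amplicon at about +250 to +370 and one in each later operon gene.
4. Confirm antisense induction with one primer in transcribed vector sequence and one in the insert.
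5. For each amplicon, subtract the uninduced target-minus-reference Ct from the induced value to get ΔΔCt. Report each fraction remaining, 2^(−ΔΔCt), separately.
6. Verify that the new pair gives no meaningful product from plasmid free of chromosomal DNA, and that inducer leaves its signal unchanged in empty-vector cells.
7. Mix equal amounts of induced and uninduced RNA before reverse transcription. A signal below their linear average suggests that antisense is interfering with the assay and exaggerating the drop.

Interpretation: A fall confined to the boundary amplicon means the RNA loss is local. If later genes fall too, they may contribute to the nitrite defect. If nothing falls despite antisense induction, assay protein or enzyme activity, because translation may be blocked.

Support for local loss is narrow, and labs differ. Some organisms may clear the entire message, so compare both positions in your strain.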